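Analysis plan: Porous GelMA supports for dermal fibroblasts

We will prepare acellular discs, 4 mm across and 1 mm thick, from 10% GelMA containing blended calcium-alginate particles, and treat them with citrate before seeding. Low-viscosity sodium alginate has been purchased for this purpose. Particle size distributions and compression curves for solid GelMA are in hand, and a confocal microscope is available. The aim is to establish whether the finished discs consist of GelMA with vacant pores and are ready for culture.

The primary outcome will be fluorescein-alginate signal at the disc center, imaged with fixed settings before and after leaching. Dissolution alone is insufficient, because citrate frees the chains without ensuring that they exit the GelMA. As-supplied alginate, potentially about 170 kDa, can remain after two days.

Production discs will therefore use alginate reduced to approximately 16 kDa. We will stir it at 20 mg/mL in a covered vessel at 80 °C for 72 hours, dialyze at a 3.5 kDa cutoff and freeze-dry. Labeled, untreated alginate will provide the retention control, and unlabeled discs will define background. All groups will spend 48 hours at 37 °C in PBS with 55 mM sodium citrate.

A batch will pass if central fluorescence approaches background. Otherwise, we will prolong leaching and check chain length by gel permeation chromatography. A modulus drop of tenfold or more is expected but will not count toward passing, since incompletely leached gels also soften. Interconnection will be assessed separately.

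Local verification is required because experience elsewhere is inconsistent. Passing will be reported as qualitative clearance, with trace residue still possible.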